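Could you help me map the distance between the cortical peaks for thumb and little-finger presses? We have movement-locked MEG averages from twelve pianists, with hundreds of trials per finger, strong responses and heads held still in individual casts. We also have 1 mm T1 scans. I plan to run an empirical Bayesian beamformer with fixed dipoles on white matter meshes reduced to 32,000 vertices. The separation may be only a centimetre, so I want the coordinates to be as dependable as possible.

Most people would first refine the dipole directions by restoring the dense mesh's normals or averaging them locally. On your white surface, that changes directions by about 10°, less than the roughly 15° MEG can resolve, so expect no better fit. Those normals also describe just one boundary, which cortical columns need not cross at right angles.

The worthwhile change is to link vectors, which run from each white vertex to its pial partner and lie about 25° from the normals. Settle this before measuring distances, because the orientation method can shift peaks by as much as the separation you seek.

1. Reconstruct white and pial surfaces whose vertices correspond one to one.
2. Decimate one by removing vertices, retain those same surviving vertices in the other, and copy the triangles. Reducing them separately ruins the pairing.
3. At each white position w, point the dipole toward its pial partner p using (p − w)/‖p − w‖. Rebuild the lead fields.
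4. With signs consistent, calculate atan2(‖a × b‖, a · b) between candidate directions a and b. A mean under about 15° promises little.
5. Calibrate that cutoff by simulating patches at your signal-to-noise ratio and inverting with rotations in 7° increments, until free energy is 3 below the true model's.
6. Invert each pianist's data under every candidate and subtract the decimated-normal free energy. Tally differences above 3 and below −3 separately, then compare methods using random-effects family inference.
7. Measure the thumb-to-little-finger distance under the favored model, using it for both fingers, and report how far the peaks move under the alternatives.

Support for this approach is still thin, and a better fit does not prove that you have recovered the true column directions. If the separation disappears under a similarly supported model, treat it as unresolved.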